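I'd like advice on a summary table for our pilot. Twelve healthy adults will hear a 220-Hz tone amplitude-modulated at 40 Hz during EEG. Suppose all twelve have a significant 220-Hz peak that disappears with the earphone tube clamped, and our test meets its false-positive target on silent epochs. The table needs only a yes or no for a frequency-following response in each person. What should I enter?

Your carrier test is enough for this table. Scoring only the carrier becomes a problem when someone fails there, because a healthy listener occasionally passes only at the upper sideband, which is 260 Hz for your tone. The evidence for that is sparse, but it warrants a look before reporting non-detection.

In the case you describe, everybody passes at 220 Hz, with noise and leakage already checked. No sideband result could change anyone's classification. Enter yes for all twelve, and note that detection was at the carrier.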